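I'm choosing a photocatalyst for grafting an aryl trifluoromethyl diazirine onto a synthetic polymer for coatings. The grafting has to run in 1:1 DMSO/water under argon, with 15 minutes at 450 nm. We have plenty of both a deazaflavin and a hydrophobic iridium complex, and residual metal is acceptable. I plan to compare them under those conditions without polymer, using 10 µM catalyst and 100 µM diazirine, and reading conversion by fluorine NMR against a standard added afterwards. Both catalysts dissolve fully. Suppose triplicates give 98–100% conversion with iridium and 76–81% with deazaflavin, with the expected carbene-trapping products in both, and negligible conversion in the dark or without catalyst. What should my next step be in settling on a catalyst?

The comparison uses the required solvent, atmosphere, wavelength and time, and iridium leads by about twenty percentage points, well beyond the scatter of the triplicates. Since it has essentially exhausted the diazirine, the endpoint may understate its rate advantage. Neither supply nor residual metal counts against it.

Blue light can warm the sample, and argon purging can strip a volatile diazirine, but either loss should also appear in the controls. Diazirine can also disappear by isomerizing to the diazo compound, although fluorine NMR distinguishes that species and the expected trapping products support carbene formation with both catalysts. Any fluorinated ligands or counterion on the iridium should give separate signals, and the standard arrives too late to affect the photochemistry.

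DMSO and water are carbene traps as well as solvents, so they will compete with the polymer. That could make grafting much less efficient than conversion suggests. However, both catalysts should release the same carbene into the same mixture, so this gives me no reason to prefer deazaflavin. Residual oxygen could quench the two unequally, but the comparison already reflects the intended atmosphere.

The hydrophobic iridium complex dissolves fully, so precipitation is not distorting the result. It might associate with the polymer, which could help by generating carbene near the chains, and retained metal is acceptable. A polymer bearing strongly reducing or light-absorbing groups could interfere with either catalyst, but nothing given points to that. More polymer-free comparisons would therefore be unlikely to change the choice.

I would select the iridium complex and move straight to a small grafting run on the actual polymer under the stated conditions. My one check would be to measure polymer-bound fluorine after thorough removal of small molecules, alongside an identically washed dark sample, so that adsorption is not mistaken for attachment. I am confident that iridium is the better choice on this evidence, while the grafting yield itself remains to be measured.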